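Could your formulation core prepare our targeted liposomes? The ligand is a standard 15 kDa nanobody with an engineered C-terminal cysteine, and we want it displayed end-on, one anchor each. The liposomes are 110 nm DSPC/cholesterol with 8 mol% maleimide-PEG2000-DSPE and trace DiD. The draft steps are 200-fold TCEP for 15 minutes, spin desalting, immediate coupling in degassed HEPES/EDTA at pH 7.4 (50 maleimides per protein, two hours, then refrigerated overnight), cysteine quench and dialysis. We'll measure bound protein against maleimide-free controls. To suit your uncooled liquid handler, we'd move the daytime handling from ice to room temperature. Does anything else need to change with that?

The engineered cysteine is probably one of at least three in this protein, since a standard nanobody also has a conserved disulfide buried between its sheets. Getting one anchor each depends on TCEP and maleimide reaching the tail while leaving that pair alone. Neither reagent can tell them apart except by accessibility, so I need to consider what warming does to that.

The lipids concern me little. DSPC melts near 55 °C, and with cholesterol present the bilayer should be comfortable at room temperature. Maleimide hydrolysis will accelerate, but two hours at pH 7.4 should leave plenty, even with half the groups facing inward. Degassing, EDTA and immediate coupling limit reoxidation of the tail. Reaction with lysines also speeds up, although it remains much slower than thiol addition.

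The 200-fold TCEP is harder to dismiss. On ice, a short exposure favours the exposed cysteine because reduction is slow and the fold seldom opens. At room temperature, some of the core disulfide could be reduced as well. Desalting would remove the TCEP without restoring that bond, and the degassed buffer would help keep it open. Once tethered beside a dense layer of maleimides, such a nanobody would have hours to open transiently and attach again through a core cysteine, trapping it in a damaged or sideways state.

That preparation would pass the planned measurement. Bound protein would be high and the maleimide-free control low, because the unwanted attachment is also maleimide dependent. Many nanobodies are stable enough to escape this, but nothing here tells me whether this one is. Simply cutting the TCEP could leave the tail incompletely reduced, and validating a warmer protocol would take more work than the automation is likely to save on this preparation.

We can make the liposomes, but I would keep the reduction, desalting and two-hour coupling cold, handling them manually off the deck, then refrigerate overnight and quench before any warming. The liquid handler can dispense buffers and liposomes beforehand, with those chilled before the protein goes in.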